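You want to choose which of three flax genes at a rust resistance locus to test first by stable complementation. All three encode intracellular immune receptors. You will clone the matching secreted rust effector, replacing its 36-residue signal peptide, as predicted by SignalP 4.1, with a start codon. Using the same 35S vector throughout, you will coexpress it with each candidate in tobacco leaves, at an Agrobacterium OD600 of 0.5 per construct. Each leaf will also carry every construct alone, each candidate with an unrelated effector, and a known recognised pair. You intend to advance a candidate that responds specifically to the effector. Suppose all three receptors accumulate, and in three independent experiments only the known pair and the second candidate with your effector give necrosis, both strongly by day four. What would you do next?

Necrosis in tobacco can have causes other than recognition, particularly when an immune receptor is driven from a 35S promoter. Here, though, the second candidate leaves tissue healthy on its own, as does the effector, so neither autoactivity nor effector toxicity explains the result. The combination contains more Agrobacterium than a single construct would, but so does the pairing with an unrelated effector, which also stays healthy. With these comparisons on the same leaves in three independent experiments, variation between leaves is an implausible explanation too.

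Could the predicted signal peptide boundary be wrong? Removing 36 residues might trim the mature effector or leave a few extra amino acids, and either could impair folding or recognition. That would matter greatly if no candidate had responded. This construct, however, produces something that one receptor recognises strongly and selectively. A misplaced boundary is far more likely to destroy recognition than to create it for a receptor from the matching resistance locus.

I am less certain what the two negative results mean. Both proteins accumulate, so failed expression is excluded, but either might need a flax partner absent from tobacco, or a part of the effector that I removed. I therefore cannot say that they play no role in resistance. Yet I only have to choose which gene to test first, and even if another also recognised the native effector, the second would still have the best evidence behind it.

What remains is whether recognition under overexpression in tobacco translates into rust resistance in flax. Further infiltrations with different truncations could not settle that, and would delay the slow experiment that can. I am confident in the ranking, and I think resistance is likely, though it remains unproven.

I would advance the second candidate now, transforming it into a susceptible flax line and challenging the resulting plants with rust that carries this effector.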